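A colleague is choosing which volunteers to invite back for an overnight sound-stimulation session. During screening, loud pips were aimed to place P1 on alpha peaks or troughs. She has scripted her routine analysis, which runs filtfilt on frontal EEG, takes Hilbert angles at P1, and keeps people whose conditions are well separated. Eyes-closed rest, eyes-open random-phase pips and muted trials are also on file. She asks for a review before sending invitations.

Most analysts would start with the same script, but it may reject well-targeted volunteers. Because filtfilt is a zero-phase filter, its output at P1 draws on later samples. Conditions that were opposite at onset can appear almost in phase 60 ms on, probably because the later evoked response bleeds backward into both. Her rule could thus discard people simply for having large responses relative to their alpha. Verifying onset phases would not make the P1 values trustworthy.

I recommend these revisions:

1. Obtain alpha frequency f from each resting spectrum with its 1/f trend removed, and P1 latency L, in seconds, from the random-phase pips.
2. Check the programmed targets. With peaks at 0°, each should be (intended P1 phase − 360° × f × L) modulo 360°.
3. Replace the estimator, which matters most. Extract raw windows that finish at onset and at L. Fourier transform each, zero its negative frequencies and double its positive ones. Multiply by the complex response of a causal 0.75f to 1.25f band-pass, invert, and record the final sample's angle.
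4. Base invitations on onset accuracy. The mean of exp(i × (measured − target)), using radians, gives bias as its angle and consistency as its length. Around 10° and 0.9 are attainable, but scoring with the triggering algorithm is optimistic.
5. Report the causal P1 phases, which should lie close to half a cycle apart.
6. Plot both estimators through time. Look for a zero-phase amplitude dip and sudden swing, especially in trough trials, where the positive P1 opposes alpha.
7. Add the mean random-phase response to muted trials and rerun both pipelines. If her original one converges here, simple addition is enough to produce the effect.

Real resetting remains possible. Causal estimates lag, so preserved separation cannot establish that alpha carried on unchanged. Even so, nobody should lose an invitation because their zero-phase angles converge.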